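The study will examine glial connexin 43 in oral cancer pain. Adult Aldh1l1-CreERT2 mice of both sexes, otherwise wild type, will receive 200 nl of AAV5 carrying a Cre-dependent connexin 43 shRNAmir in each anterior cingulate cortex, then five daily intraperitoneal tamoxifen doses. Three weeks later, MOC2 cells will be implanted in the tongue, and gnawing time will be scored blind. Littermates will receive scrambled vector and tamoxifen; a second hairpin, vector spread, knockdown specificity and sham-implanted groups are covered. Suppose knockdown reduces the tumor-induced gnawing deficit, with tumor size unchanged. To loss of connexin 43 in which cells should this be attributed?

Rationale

Attribution depends on where three things coincide: the vector, active Cre and connexin 43. Aldh1l1-CreERT2 is expressed in astrocytes throughout the central nervous system and in some peripheral cells, including satellite glia, which matter because trigeminal ganglia carry tongue pain. Systemic tamoxifen will activate Cre at those sites. However, the mice have no floxed connexin allele, so recombination does nothing without the hairpin. A 200 nl cortical injection offers no plausible route to substantial ganglion or tongue transduction, and vector spread is already being checked.

The affected population could in principle change during the weeks before testing. Tamoxifen and its metabolites will largely have cleared by implantation, but the recombined cassette stays switched on, and vector episomes persist in adult cortical astrocytes, which rarely divide. A distant tongue tumor may make those cells reactive, but is unlikely to drive enough proliferation to dilute the vector. Aldh1l1-positive progenitors near the ventricle would need to be transduced, and their offspring go mainly to the olfactory bulb. Neither process offers a credible alternative population.

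Within the injection site, AAV5 can enter neurons, and Cre-dependent cassettes can leak slightly. Mature cortical neurons express little connexin 43, however, and the specificity checks address knockdown in other local cells. Prolonged loss of astrocytic coupling could alter neighboring neurons or oligodendrocytes through potassium handling, glutamate clearance or gliotransmission. Those changes would be part of the mechanism, with the initiating loss still in astrocytes.

Finally, better gnawing could reflect something other than connexin loss. Scrambled-vector littermates share the surgery, viral load and tamoxifen, the second hairpin addresses off-target silencing, and sham groups reveal general changes in motivation or motor performance. Unchanged tumor size argues against reduced mechanical obstruction.

The effect should be attributed, with high confidence, to loss of connexin 43 in transduced astrocytes of the anterior cingulate cortex. The design supports that cellular assignment as it stands, and no additional control is needed to make it.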